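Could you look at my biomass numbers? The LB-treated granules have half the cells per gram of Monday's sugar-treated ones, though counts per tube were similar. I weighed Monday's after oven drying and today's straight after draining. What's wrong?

The weighing is almost certainly the problem, because Monday's result is per gram of dry granules and today's is per gram of granules plus water. Drained porous granules can easily be half water, which would double the mass and halve the cells per gram. Similar counts per tube fit that, provided each tube held about the same amount of granules.

You can probably fix this without repeating the experiment:

- If you still have today's counted granules, rinse off any buffer salts without losing grains, dry them at Monday's temperature to constant weight (usually 105 °C overnight), and cool them in a desiccator. Divide the total cells per tube by that mass.
- If they're gone, take three portions of spare LB-treated granules, drain them exactly as you did today, and weigh them before and after drying. Divide today's cells per gram by the dry fraction. For example, if 1.0 g dries to 0.5 g, then 1 × 10⁸ cells per wet gram becomes 2 × 10⁸ per dry gram.
- If no treated material is left, soak and drain some stock granules to get an approximate factor, and mark those results as estimates.

A dry fraction near 0.5 would explain the whole gap. If a difference remains after correction, check that the extraction volume, dilution factor and sonication time matched on both days. Then compare it with the spread between replicate tubes, since extracting cells from granules is noisy and the treatments were measured on different days. Until you have the dry weights, don't conclude that either treatment grew more biomass.

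Next time, process both treatments together, extract the cells from wet granules, and dry those same granules afterwards in preweighed, labelled dishes. That gives every count its own dry mass and removes the variation in how well each sample drained.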